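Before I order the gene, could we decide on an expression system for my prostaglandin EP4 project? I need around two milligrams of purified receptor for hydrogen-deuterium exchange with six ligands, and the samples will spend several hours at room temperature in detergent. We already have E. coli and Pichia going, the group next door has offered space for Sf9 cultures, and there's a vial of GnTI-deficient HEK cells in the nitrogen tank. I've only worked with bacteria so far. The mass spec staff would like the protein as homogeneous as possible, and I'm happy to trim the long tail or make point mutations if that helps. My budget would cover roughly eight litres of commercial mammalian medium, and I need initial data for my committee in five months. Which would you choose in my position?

I'd choose Sf9. It has produced EP4 for crystallography, its glycans are fairly uniform, and you have teachers next door. Allow six to eight weeks for virus and expression tests, then plan on 5 to 10 litres.

Order a tail-trimmed construct with cleavable FLAG and His tags and the N-glycosylation sites removed. Make a second with the published stabilising mutations, remembering that these may distort agonist responses. Purify in LMNG/CHS, and check early that ligand-free receptor survives several hours at room temperature, since that will probably be your weakest sample.

Keep HEK as the fallback if Sf9 looks poor by week ten, because eight litres leaves little room for mistakes. Pichia is cheaper, but optimising it could consume your five months.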